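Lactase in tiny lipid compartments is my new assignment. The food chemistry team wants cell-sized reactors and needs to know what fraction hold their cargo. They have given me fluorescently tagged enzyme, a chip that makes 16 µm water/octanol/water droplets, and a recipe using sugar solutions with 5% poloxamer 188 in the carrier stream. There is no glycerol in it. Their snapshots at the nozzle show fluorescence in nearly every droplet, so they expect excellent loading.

Cargo at the nozzle still has to survive the departure of the oil. In glycerol-free mixtures, 5% poloxamer can split the compartment at that point, possibly through uneven interfacial tension. I cannot predict our outcome, because some groups get sound vesicles every day and others get almost none, with no tested explanation.

So I will begin with a little calcein-loaded material and a membrane stain, counting filled vesicles after collection. Good retention means I leave the poloxamer alone. If I mostly find oil beads in a fluorescent haze, I will cut it fiftyfold, to 0.1% w/v outside, and use 0.02% inside. That is the change that matters most.

The rest of my fallback is about getting the oil off. Its numbers derive from just one setup and a few lipids, so I will treat them as starting values.

The core gets 0.5 M sucrose and the carrier 0.5 M glucose. The octanol gets DOPG and DOPC at 2:1, totalling 25 mg/mL, since abundant lipid and negative charge both favour separation. A channel about 13 µm tall gives the desired diameter-to-height ratio of 1.2. Fast flow hinders separation, so I will aim for 1 mm/s. Multiplying by the cross-section of a 600 µm wide channel gives about 28 µL/h in total. I will allow 30 seconds of travel, although conversion distance divided by speed should come to ten seconds or less.

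Stubborn oil pockets call for extra lipid or DOPG, then sixty seconds at 2,000 × g. If the enzyme needs salty buffer and separation stops, I will try roughly 30% DPPC, 20% POPC, 20% cholesterol and 30% anionic lipid, with centrifugation. Some POPC must remain, or the vesicles become misshapen and fragment.

Finally, I will verify single bilayers by comparing calcein release with and without α-hemolysin, then repeat the retention count with the tagged lactase.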